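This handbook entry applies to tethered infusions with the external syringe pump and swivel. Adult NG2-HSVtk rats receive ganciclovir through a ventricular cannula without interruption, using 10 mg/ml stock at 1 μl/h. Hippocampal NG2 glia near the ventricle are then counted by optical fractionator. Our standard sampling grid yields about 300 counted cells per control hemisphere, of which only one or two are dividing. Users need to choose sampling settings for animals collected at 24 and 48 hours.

1. Confirm the dose as mg/ml × μl/h × 24. These settings give 240 μg daily, and the estimates below depend on that, because lower doses act more slowly.

2. Plan for about 85% loss at 24 hours and over 99% at 48. The scarcity of dividing cells in controls is no reason to expect less. Each death encourages nearby NG2 glia to divide, which seems to bring practically all of them within the drug's reach in two days.

3. Multiply the control tally by the fraction remaining. The standard grid will catch roughly 45 cells on day one and fewer than three on day two. Tighten it for the former and count exhaustively for the latter, since most frames will be empty.

4. Score only NG2-positive cells with Olig2-positive nuclei, because pericytes and debris could outnumber true survivors. Record each side separately, as the infused side loses more.

5. Run a small pilot with vehicle and drug-treated wild-type controls. Other labs have had mixed results, so these expectations need checking on our rig.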